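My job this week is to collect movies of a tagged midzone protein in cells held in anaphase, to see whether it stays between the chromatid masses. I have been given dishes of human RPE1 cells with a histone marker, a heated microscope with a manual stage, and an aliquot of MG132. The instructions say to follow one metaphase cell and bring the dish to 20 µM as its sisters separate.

Movies like these come from stopping the proteasome after enough securin has gone to release the sisters, but before the last cyclin B is lost. Whether addition at onset achieves that depends on how quickly the drug acts in the cell. In Drosophila S2 cells it lags by roughly 30–60 minutes, so one has to treat many metaphases in advance and choose among them later.

Mine are RPE1 cells, where 20 µM works at onset or one to two minutes before. I will follow the instructions as written.

I will have the warmed drug ready and watch closely, since being even a minute or two late can miss the arrest. After adding it, I will leave it in and check that the chromatids remain apart and condensed, without new nuclei, well after untreated cells have finished.

Held cells can rearrange, and each chromatid mass may build its own spindle, so I will view each movie in full and measure the midzone only before that happens. I will also film untreated anaphases for comparison, because Cdk1 remains active in the held state.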